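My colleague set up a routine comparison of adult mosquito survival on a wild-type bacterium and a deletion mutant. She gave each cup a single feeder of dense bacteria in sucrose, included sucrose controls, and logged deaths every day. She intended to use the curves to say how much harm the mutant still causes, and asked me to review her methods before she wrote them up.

My review said that the design could not yet support that claim. Her exposed mosquitoes had no clean drink, whereas the controls had one in their sucrose. Any excess deaths therefore combined infection with water restriction.

Treating both strains alike does not remove the problem. Access to water can give hosts of an attenuated mutant well over a week of extra life, perhaps bringing them level with controls, while adding only a few days for the wild type. Her ranking might hold even though the mutant's apparent harm was largely due to the setup. Support for those sizes is limited, so she should not apply them as a correction.

I recommended repeating the work with a separate, continuously available sterile water feeder for all treatments, alongside matched single-feeder cups from the same cohort. She should report both conditions, subtract each median without water from its counterpart with water, and test the strain-by-water interaction with cup and cohort accounted for. Early and later gut counts would show whether water also reduced infection. Mortality that still exceeded the controls would then be hard to blame on thirst alone.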